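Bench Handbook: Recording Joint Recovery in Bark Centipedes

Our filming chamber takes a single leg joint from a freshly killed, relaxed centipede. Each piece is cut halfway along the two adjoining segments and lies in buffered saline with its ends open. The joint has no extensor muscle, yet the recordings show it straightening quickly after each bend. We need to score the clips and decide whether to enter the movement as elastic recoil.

Score these clips as elastic recoil in the usual way. Fluid can imitate a spring when a whole leg retains hemolymph behind a narrow coxa and bending pressurizes it. These pieces have no coxa and are open to the bath on both sides, so that explanation does not apply and no further venting is needed.

1. Select clips with similar starting angles, because the depth of a bend affects its recovery.
2. Mark the first frame in which the probe is clear of the specimen, so that handling is excluded from the timing.
3. Count frames until the joint reaches a preset angle, and divide by the frame rate. A common endpoint makes the times comparable.
4. Log the animal, joint and trial number, since repeated bends of one piece are not independent specimens.
5. Enter the finding as "rapid extension of the isolated joint, consistent with elastic recoil." Neither an extensor nor confined fluid is available to move it.
6. Limit the claim to this preparation. Timing does not measure force, and a walking centipede may also use body pressure or push against the ground.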